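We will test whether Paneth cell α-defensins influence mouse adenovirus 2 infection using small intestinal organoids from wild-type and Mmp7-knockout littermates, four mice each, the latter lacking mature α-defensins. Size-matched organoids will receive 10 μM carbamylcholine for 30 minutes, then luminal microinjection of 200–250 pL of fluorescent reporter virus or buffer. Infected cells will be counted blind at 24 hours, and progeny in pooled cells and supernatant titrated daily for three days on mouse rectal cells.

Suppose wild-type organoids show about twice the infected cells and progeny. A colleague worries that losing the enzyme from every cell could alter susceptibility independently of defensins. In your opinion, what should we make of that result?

The colleague's concern depends on where the enzyme normally acts. In unperturbed mouse small intestinal epithelium, MMP7 is largely confined to Paneth cells, where it converts prodefensins into their mature forms. Deleting it from every cell therefore removes little from most of them, and organoids contain no stromal or immune cells through which wider effects could operate. Another substrate could matter, but it would have to alter infection twofold within a day. Defensins are the more direct explanation, since they reach high concentrations in the closed lumen and can bind viral capsids and change cell attachment.

Carbamylcholine does more than release Paneth granules, as it also stimulates fluid and mucus secretion. Together with needle puncture and the injected volume, this could dilute or trap the inoculum. However, both genotypes receive the same treatment, and neither response is known to require MMP7. A lumen roughly 150 to 200 μm across holds about 2 to 4 nL, so the injection adds only around a tenth of its volume. With size matching, a consistent twofold difference in exposure is unlikely. Buffer injections account for fluorescence from granules and dead cells.

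Pooling cells and supernatant also carries defensins into the titration, where they might increase infection of the rectal cells and inflate apparent progeny. Yet nanolitres of luminal contents dispersed into hundreds of microlitres are diluted a thousandfold or more, even with many organoids and before serial dilution. Carryover should be negligible, and it cannot explain the infected-cell counts made in the organoids themselves.

The result is best read as evidence that mature Paneth cell α-defensins enhance mouse adenovirus 2 infection about twofold in this system. The matching rise in progeny fits more cells becoming infected, without requiring more virus per cell. An independent MMP7 effect is formally possible but unlikely. Restoring infection in knockout organoids with a mature mouse α-defensin, but not its precursor, would confirm the attribution.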